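A mixed-peptide assay is supposed to catch several kinds of antibody in a single well. But the well carries a fixed amount of peptide, so each kind crowds the others. Faint responses can disappear, probably because antibodies end up hanging on by one arm and washing away.

Now think of giving a cell extra copies of its cystine transporter. You tend to get less uptake than the protein level promises, probably because other transporters already use the helper that brings it to the surface. In both cases, the likely trouble is that what you care about has to share something scarce.

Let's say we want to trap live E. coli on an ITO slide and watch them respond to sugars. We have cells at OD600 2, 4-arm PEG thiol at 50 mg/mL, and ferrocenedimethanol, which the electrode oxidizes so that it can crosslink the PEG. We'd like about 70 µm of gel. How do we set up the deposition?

Ask what is shared, because whatever a second user takes, the first must do without. Our counterpart to the well surface and the helper is oxidized mediator. The thiols need it, and the bacteria probably reduce it, so the charge you record promises more gel than you get. There is one difference: our resource is made continuously, so what counts is whether we make it faster than the cells remove it.

That's why you can't simply trade concentration for time. Below about 2 mM, a figure no analogy could give you, charge keeps climbing while the gel hardly grows, even with modest cell numbers. Choose concentration first: 5 mM, at +0.8 V. A minute gives roughly 60 µm, and growth goes about as the square root of time, so try 80 seconds and measure the rinsed gel.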